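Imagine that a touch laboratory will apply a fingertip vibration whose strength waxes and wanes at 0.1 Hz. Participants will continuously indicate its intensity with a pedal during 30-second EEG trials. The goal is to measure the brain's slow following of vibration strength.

**1. Why not sum the harmonics?**

Rating adds weak harmonics with tones. That is unconfirmed for vibration, so include identical pedal-free trials.

**2. How are repeating transients removed?**

Compute trial − a + b, where a is the trial's 0.5-second moving mean and b is a after 2-second median and Gaussian (1-second full width at half maximum) filtering.

**3. What gets scored?**

By default, use trial-averaged log power at 0.1 Hz minus its two neighbors' mean, taken from pedal-free trials if rating changes it. Report harmonics that need the pedal separately.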